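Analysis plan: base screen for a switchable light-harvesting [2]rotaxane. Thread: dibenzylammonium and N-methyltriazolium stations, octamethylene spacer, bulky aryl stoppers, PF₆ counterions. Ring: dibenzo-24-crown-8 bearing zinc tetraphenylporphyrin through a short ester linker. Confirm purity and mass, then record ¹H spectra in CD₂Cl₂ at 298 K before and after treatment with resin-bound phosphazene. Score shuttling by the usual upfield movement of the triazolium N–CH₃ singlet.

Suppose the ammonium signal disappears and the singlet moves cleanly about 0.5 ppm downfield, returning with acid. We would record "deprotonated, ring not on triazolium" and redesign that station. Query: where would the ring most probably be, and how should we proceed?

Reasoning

Did the base do its job? The ammonium signal vanishes, and acid reverses the change cleanly. That argues against decomposition or dethreading. The resin also keeps phosphazene largely away from the zinc.

Would an unvisited triazolium move by 0.5 ppm? I doubt it. It lies eight methylenes from the other station, so the effect through bonds should be negligible. Something has changed in the space around that methyl.

How large are the competing effects? A plain dibenzo crown shields this methyl by some tenths of a ppm. A porphyrin can shield a proton over its face by several ppm, and it deshields protons near its edge. Even occasional contact can therefore outweigh the crown. The usual sign is no longer a safe guide.

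Can the porphyrin reach the methyl before switching? The spacer is flexible, so I think it can. In dichloromethane, a poorly solvated triazolium could well fold back onto that electron-rich face. Suppose it spends a third of its time there, shielded by 3 ppm. The starting signal is then already 1 ppm upfield. When the crown arrives, it could break that contact and supply only half as much shielding. The net movement would be 0.5 ppm downfield. Placement near the porphyrin edge after shuttling could give the same sign.

Where would the crown prefer to sit? A neutral amine binds it weakly, and triazolium is the only cation left on the thread.

The ring is most probably on the triazolium. I am fairly sure of that, and less sure of the geometry behind the shift. I would keep the station and drop the upfield scoring rule. Compare both states with the ring-free thread to see whether the methyl starts unusually shielded. Then assign the position by ROESY after base, looking for contacts from the crown's ether protons to the triazolium CH and neighboring methylenes.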